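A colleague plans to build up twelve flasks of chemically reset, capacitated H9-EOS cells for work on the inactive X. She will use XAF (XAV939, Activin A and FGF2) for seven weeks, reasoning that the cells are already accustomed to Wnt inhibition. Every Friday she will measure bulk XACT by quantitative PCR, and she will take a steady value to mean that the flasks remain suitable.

The medium needs changing. In XAF, she should expect about a quarter of cells to lack inactive X marks by three weeks, against a tenth in E8, and XIST to be gone by seven. Her Friday test could miss this, since bulk XACT differs little between eroded and freshly capacitated cultures. She should instead count cells missing both the XIST cloud and the H3K27me3 domain at baseline, three weeks and harvest. Because even E8 gives no permanent protection, she should fill the flasks in E8 and use them as soon as possible.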